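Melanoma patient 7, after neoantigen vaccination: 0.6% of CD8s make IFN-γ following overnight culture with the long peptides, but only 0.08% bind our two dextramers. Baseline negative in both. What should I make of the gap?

Most likely, the vaccine induced a broader response than your two dextramers can see. Each detects one peptide on one HLA allele, whereas long peptides can yield several epitopes across up to six class I alleles. With both baselines negative, a roughly sevenfold gap is plausible and encouraging, assuming the 0.6% is background-subtracted and both figures rest on enough events.

I'd consider these explanations, in order:

- Other epitopes or HLA restrictions probably account for much of it. Test each long peptide separately, then map the positives with overlapping or predicted 8 to 11-mers. ELISpot at 200,000 cells per well conserves sample, but confirm hits by flow because CD4s also respond.
- Some of the signal may be bystander activation. Overnight, IFN-γ from true responders, including CD4s, can activate NK, γδ and MAIT cells, and most MAIT cells express CD8. This depends on a real response, so neither a negative baseline nor DMSO subtraction rules it out. Its size here is uncertain, so compare the CD3+CD8+ response with and without excluding TCRγδ+ and MAIT (Vα7.2+CD161-high) cells. You can also check whether the signal survives CD4 depletion and falls with class I blockade, though bystanders driven by true CD8s could pass both tests.
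- The dextramers may miss low-affinity cells. Stain unstimulated cells, since activation lowers surface TCR. Pretreat with 50 nM dasatinib for 30 minutes at 37°C and add dextramer before anti-CD8. Keep dasatinib out of functional wells.

The most informative next experiment is to split one vial between optimised dextramer staining, the overnight long-peptide assay and a six-hour stimulation with the two exact dextramer peptides. Use 1 µg/mL each, brefeldin after the first hour of the short stimulation and a matched DMSO control, and read IFN-γ, TNF and CD107a alongside the MAIT and γδ markers.

If the short peptides give around 0.08% or less, the dextramers are probably accurate, and any overnight excess left after the exclusions probably reflects other specificities. If they approach 0.6%, the dextramers are undercounting. If cells are scarce, expand them with peptide and IL-2 for 10 to 14 days before mapping, though you lose the original frequencies.

For now, report the figures separately as IFN-γ+ CD8s after overnight stimulation and dextramer-binding CD8s. Titrate mutant against wild-type peptide before calling the response mutation-specific, and test autologous tumour, if available, to establish recognition.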